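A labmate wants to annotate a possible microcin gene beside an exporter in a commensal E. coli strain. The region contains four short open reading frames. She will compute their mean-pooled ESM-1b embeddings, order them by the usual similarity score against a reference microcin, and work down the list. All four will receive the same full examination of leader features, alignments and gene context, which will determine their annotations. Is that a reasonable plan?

Yes, ordinary cosine ranking is fine. Across a whole E. coli genome, cosine can bury a real microcin below the five hits that get inspected, which is why such searches call for unnormalized Manhattan or Euclidean distance. Results there vary between labs, so those pipelines need checking with known members. Here, however, she examines every candidate, and rank only determines which she reads first. Even a microcin in last place gets full attention. She should sort by cosine and annotate all four as planned.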